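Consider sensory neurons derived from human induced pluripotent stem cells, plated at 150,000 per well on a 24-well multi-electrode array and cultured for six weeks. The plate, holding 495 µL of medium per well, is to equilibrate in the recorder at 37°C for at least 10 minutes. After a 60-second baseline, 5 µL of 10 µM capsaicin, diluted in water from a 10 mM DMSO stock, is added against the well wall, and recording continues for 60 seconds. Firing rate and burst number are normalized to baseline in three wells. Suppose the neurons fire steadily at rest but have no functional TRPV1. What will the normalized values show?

The addition is only 5 µL into a final 500 µL, and the stock has already been diluted a thousandfold in water. The neurons therefore see 100 nM capsaicin in 0.001% DMSO. Without functional TRPV1, capsaicin at this concentration has no target likely to excite them, which leaves the question of whether the addition itself could raise firing.

The DMSO is a hundredfold below the 0.1% routinely used as a vehicle. Adding 1% water lowers osmolality by roughly 3 mOsm/kg, and even a room-temperature drop cools the well by only about 0.15°C. Neither should appreciably alter activity. Delivery against the wall spares the cells a direct jet, and the plate has already settled at 37°C. Pipetting might produce a brief electrical artifact or a few extra spikes, but these would contribute little to a full minute of steady firing.

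**Normalized firing rate and burst number will both stay close to 1, or 100% of baseline.** The three wells will scatter somewhat above or below that value because spontaneous activity varies from minute to minute. Burst number will usually be the noisier measure, since a 60-second window may contain few bursts, and its ratio can be calculated only for wells that burst at baseline. The neurons will carry on at about their resting rate, without the prompt rise in spiking expected from a capsaicin-responsive culture.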